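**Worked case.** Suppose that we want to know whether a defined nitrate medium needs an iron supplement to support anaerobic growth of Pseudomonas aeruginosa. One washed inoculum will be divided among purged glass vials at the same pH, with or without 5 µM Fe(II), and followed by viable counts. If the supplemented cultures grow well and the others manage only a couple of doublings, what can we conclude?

An unhealthy inoculum is ruled out, since the same cells would have thrived with iron. The design does remove a nutrient that underpins energy metabolism, and this can mislead when arrest is taken as evidence of a regulatory response. Probably because nitrate respiration requires so much iron, omission can yield stalled, iron-poor cells with little PrrF or pvdS induction, whereas the iron-binding protein calprotectin in replete medium permits growth and induces both. Laboratories differ on this, so check those transcripts before making any claim about them.

Our question, however, concerns only growth. Whether or not the stalled cells induce anything, they fail to keep multiplying, and iron is what separates them from the controls. Omission is the right test. We would conclude that this medium needs added iron for good anaerobic growth, and keep the 5 µM supplement.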